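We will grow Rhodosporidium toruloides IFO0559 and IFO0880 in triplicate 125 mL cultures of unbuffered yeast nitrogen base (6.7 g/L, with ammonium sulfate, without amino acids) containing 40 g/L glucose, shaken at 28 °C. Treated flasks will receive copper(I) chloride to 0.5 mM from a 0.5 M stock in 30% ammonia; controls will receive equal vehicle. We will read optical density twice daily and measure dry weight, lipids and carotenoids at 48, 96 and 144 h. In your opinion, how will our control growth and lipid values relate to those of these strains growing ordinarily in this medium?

Your controls will probably not match ordinary cultures. They may lag at first, then reach a higher biomass, with lipid values that could also differ substantially.

The cause is the vehicle. Diluting 30% ammonia a thousandfold adds roughly 16 mM base to a medium containing only about 7 mM phosphate, lifting the starting pH from around 5.4 to roughly 8. Ordinarily, ammonium uptake acidifies this medium until growth suffers, and the added base postpones that point. It also supplies about 20% more nitrogen, and both pH and nitrogen affect lipid storage.

The copper comparison remains valid for ammonia-supplemented medium. Add flasks without vehicle to obtain ordinary values, and record pH throughout.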